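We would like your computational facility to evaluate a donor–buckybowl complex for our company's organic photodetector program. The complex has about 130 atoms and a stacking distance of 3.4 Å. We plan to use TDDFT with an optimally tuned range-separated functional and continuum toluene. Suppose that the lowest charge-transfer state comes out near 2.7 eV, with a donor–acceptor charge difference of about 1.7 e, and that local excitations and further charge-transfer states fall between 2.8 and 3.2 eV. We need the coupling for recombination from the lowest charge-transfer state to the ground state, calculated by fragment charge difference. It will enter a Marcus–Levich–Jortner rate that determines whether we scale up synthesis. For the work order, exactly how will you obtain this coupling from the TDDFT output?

We could apply two-state fragment charge difference to the ground and lowest charge-transfer states, but that assumes no other state mixes in. Complete transfer gives a charge difference of 2 e, so 1.7/2 = 0.85 suggests roughly 15% other character.

Could that just be charge partitioning at 3.4 Å? Partly, but local excitations may lie only 2.8 − 2.7 = 0.1 eV away, making mixing plausible. Tuning improves the energies without removing that mixing. Nor does the large gap to the ground state protect us, since a local admixture brings its own transition density, though results on this effect differ between laboratories. The two-state result would fold in a contribution that may change as the ion pair relaxes, whereas our rate model assumes charge-localized states.

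We should therefore specify multistate fragment charge difference, including the ground state and every singlet through 3.2 eV. With donor and bowl as fragments, we build the full charge-difference matrix from Löwdin populations of the state and transition densities. This includes densities between excited states, which usually must be requested explicitly.

We diagonalize that matrix, group eigenvalues near zero as neutral or local and those near 2 e as charge transfer, and apply the same rotation to the diagonal energy matrix. We then rediagonalize the Hamiltonian within each group. The coupling we report is the magnitude of the element connecting the lowest neutral state to the lowest charge-transfer state.

We expect a charge difference closer to 2 e and are fairly confident in this treatment, though we cannot predict the size or direction of the coupling correction. As precautions, we will add higher states until the coupling changes by under 10%, and calculate the rate with the two-state value too. Because the rate scales with the coupling squared, they could imply different scale-up decisions, in which case we would report the result as inconclusive.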